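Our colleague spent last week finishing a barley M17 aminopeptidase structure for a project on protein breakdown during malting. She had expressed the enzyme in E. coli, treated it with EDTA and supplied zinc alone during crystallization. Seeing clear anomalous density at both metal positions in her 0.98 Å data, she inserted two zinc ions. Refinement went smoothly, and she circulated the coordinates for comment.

Building the added metal and confirming it with an anomalous peak is customary, but manganese passes that test too. It also hides in refinement, where B-factors absorb the five missing electrons and restraints mask bonds about 0.1 Å longer. This matters because manganese acquired in E. coli can stay in both M17 sites through EDTA treatment and zinc addition. Nobody knows how common that is, so she should test her own sample before the last refinement.

She should first take a fluorescence spectrum of a back-soaked crystal, where manganese appears at 5.90 keV and zinc at 8.64 keV. The decisive step is then to cross the zinc edge, collecting at 0.98 and 1.305 Å from one crystal with Friedel mates kept apart. Her anomalous maps should share model phases and a resolution cutoff, with sulfur as a reference where visible.

Zinc loses about four fifths of its signal at the longer wavelength, whereas manganese gains about 60%. Several neighbouring metals also gain, so a growing peak needs the spectrum to identify it.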